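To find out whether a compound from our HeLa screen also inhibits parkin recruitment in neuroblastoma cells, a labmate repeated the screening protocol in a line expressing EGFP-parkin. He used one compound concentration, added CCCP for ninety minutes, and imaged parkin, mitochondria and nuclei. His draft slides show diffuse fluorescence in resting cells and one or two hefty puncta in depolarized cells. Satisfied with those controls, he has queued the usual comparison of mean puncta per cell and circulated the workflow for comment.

A punctum count reflects recruitment only if additional protein shows up as additional objects. In these cells parkin collects in one or two masses, which an inhibitor can make smaller and dimmer without abolishing. Going from none to one makes the controls look good, but says little about sensitivity to partial inhibition. Requiring more than three puncta per positive cell would simply exclude true responders.

The essential revision is to make intensity and area the main outcomes, on the strength of the control morphology and before testing the compound's effect.

He should first go through both sets of controls with the segmentation outlines displayed, confirming that few, large puncta are typical and that the HeLa size limits do not discard them. For every cell, he should then add up the punctum areas and divide mean punctum fluorescence by the mean of that cell's remaining cytoplasm. This division helps offset uneven reporter expression. A cell without puncta has an area of zero and an undefined ratio, so he should state how often such cells occur.

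Next, he should score how well each measure separates CCCP wells from resting wells, using (median₁ − median₂)/√(MAD₁² + MAD₂²), where MAD equals 1.4826 times the median absolute deviation across wells. Ideally, a submaximal CCCP dose should also be shown to give an intermediate reading. These checks matter because the evidence behind this advice is slim and does not tell us how much counts will understate an effect here.

At the bench, he needs a time course, since ninety minutes may be early for this line and inhibitors can postpone recruitment. He should then test several concentrations with and without CCCP, presenting counts, area and intensity across independent plates.

Finally, he should check cell numbers for toxicity and examine the mitochondria, whose clustering can itself change punctum area. If neither is affected, lower area and intensity with similar counts would support reduced recruitment at the time sampled.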